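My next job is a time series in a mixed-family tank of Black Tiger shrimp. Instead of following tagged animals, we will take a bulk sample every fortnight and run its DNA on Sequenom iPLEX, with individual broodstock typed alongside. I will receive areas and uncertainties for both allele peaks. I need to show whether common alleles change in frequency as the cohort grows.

Every time point will rest on the broodstock clusters, so I want those tight. Subtracting each peak's uncertainty from its area can remove much of the homozygote scatter in raw ratios, leaving heterozygotes nearly unchanged. I'll do that for broodstock and bulks, discard weak assays, zero the negatives and only then calculate proportions.

Homozygotes may still fall well short of the endpoints, flattening my trends even after a heterozygote correction. I'll therefore pin each SNP's AA, AB and BB means to 0, 0.5 and 1, interpolate the bulks, and plot those frequencies against time.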